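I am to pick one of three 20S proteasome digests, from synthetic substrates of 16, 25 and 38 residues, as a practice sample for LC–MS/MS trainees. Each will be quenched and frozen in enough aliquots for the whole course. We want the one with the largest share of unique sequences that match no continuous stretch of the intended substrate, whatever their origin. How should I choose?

The obvious worry is variation between digestions, but everyone will receive aliquots of the very digest I assess.

Less obviously, I am ranking unequal things on a score that their size affects. Disease genes similarly owe part of their unusual network connections to the functions they happen to serve. Here, products retaining an original end are about half spliced, against some 13% of internal ones, which probably gives the 16-mer an advantage. Digested synthesis impurities may add apparent splices.

Both would undermine a claim about which sequence splices most readily. I only need to know what is in each tube, however, and sequences from either source qualify. I'll run all three alike, divide non-matching unique sequences by all unique sequences, and take the highest.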